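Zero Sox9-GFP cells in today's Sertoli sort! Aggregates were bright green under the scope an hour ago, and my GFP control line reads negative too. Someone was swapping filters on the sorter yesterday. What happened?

Most likely the GFP detector has the wrong filter in front of it, or a filter or dichroic wasn't put back properly. Green aggregates and a negative control line point to the sorter, so your differentiation is probably fine.

Keep the cells on ice in buffer with serum or BSA, leave any remaining aggregates undissociated, and check these in order, ideally with the operator:

1. Inspect the GFP light path on the 488 nm laser. It usually needs a 530/30 or similar bandpass behind a roughly 502 to 505 nm longpass, depending on the instrument. Compare it with the configuration sheet and check seating, orientation and the upstream dichroics. Ask yesterday's user what they moved.
2. Confirm that the software matches the hardware. Reload your usual configuration, check the detector and voltage, and view GFP with compensation off and no fluorescence gate, in case the signal is simply in another channel or outside your gate.
3. Run fluorescent QC beads. If only the GFP channel is dead, the fault is in its filters or detector. If several channels from that laser are weak, have the operator check power, alignment and laser delay. Normal scatter generally means the 488 nm laser is on.

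Once it is fixed, confirm that your GFP control separates from non-fluorescent cells, reset the gates, and repeat the drop delay check if the stream was disturbed. Strain your sample again and add a viability dye before sorting. If beads look right but the control stays negative, put a drop of each suspension under the microscope to check that the cells are intact and still green.

If it can't be fixed within a couple of hours, borrow another sorter or replate the cells and sort on another day, bearing in mind that replating may reduce Sox9 expression. Save anything collected as GFP-negative, because your Sertoli cells may be in that tube and can be sorted again.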